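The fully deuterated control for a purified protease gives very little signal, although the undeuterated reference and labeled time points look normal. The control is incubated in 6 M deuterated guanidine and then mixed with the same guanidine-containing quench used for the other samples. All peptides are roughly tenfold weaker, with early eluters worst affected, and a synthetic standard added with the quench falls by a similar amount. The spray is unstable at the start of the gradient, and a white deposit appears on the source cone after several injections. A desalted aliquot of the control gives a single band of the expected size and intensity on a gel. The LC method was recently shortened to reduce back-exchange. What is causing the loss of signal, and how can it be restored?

The cause is almost certainly ion suppression by guanidine. The control carries guanidine from both the incubation and the quench, and the shortened method probably no longer washes it all out. This explains the deposit, unstable spray and weak early eluters. The intact gel band argues against autolysis, and the matching fall in the standard places the loss after quenching.

Clean the cone, then restore the trap wash, typically two to three minutes at 100 to 200 µL/min, and divert the initial eluate to waste. Give the control a quench with little or no guanidine, so that its final concentration and pH match the other samples. An extra minute or two at 0 °C and pH 2.5 costs little deuterium.

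To confirm, inject the standard in protein-free control buffer plus quench using both the short and restored washes. Its signal should recover with the longer one.

If suppression persists, denature a more concentrated stock and dilute it tenfold into deuterated buffer for warm labeling, provided the protease stays inactive. Alternatively, deuterate a desalted, dried pepsin digest, which needs no denaturant. Run the control and time points with the same final LC method, or the back-exchange correction will not apply.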